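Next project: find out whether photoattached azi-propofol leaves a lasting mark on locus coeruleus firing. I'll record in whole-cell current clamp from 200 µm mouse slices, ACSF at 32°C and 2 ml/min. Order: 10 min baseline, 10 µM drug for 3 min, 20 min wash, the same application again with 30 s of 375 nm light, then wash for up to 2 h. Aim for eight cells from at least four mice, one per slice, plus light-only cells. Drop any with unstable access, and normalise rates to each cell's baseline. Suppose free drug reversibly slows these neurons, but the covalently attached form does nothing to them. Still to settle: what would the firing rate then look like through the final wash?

Let's track what is present after the flash. Some drug is attached, which we are supposing does nothing, and the rest is free or has reacted with water and can wash away. Lasting slowing would need another cause.

Could it be that the light always comes with the second dose? A lipophilic drug lingers in tissue after the bath has cleared, so accumulation or sensitisation is conceivable. But we give only 10 µM for three minutes to a thin slice, with twenty minutes of washing between doses. Even if a quarter of the first dose remained, the second peak would be only about a quarter higher, which would delay recovery modestly. To mimic a permanent effect, that second brief dose would have to survive a wash six times longer, about 240 ml of fresh ACSF. That is implausible for a reversible action, and nothing here suggests hours of sensitisation. The first wash also shows us each cell's own recovery rate.

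What about the recording itself? Near-ultraviolet light could disturb firing, and two hours of whole-cell dialysis can shift a pacemaker's rate even with stable access. However, the exposure is only 30 seconds, and most recovery should occur well before late drift matters. Light-only cells followed for the same duration will show us the size of both effects.

So we expect firing to be slowed at the start of the final wash, then climb back towards 100% of baseline over minutes to a few tens of minutes, much as it did after the first application. It should then stay near baseline, sharing any gradual drift of the light-only cells, with no sustained suppression relative to them.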